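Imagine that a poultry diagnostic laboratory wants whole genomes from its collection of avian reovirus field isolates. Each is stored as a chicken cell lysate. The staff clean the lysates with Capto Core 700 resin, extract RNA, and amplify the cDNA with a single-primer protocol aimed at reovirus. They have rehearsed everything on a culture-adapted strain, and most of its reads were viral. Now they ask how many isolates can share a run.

Notice that the rehearsal used an adapted strain. Such strains can flatter the procedure, possibly through higher titer. Field isolates typically yield just 1–5% viral reads, because host rRNA survives the cleanup and gets amplified too. So make rRNA depletion a standard step between extraction and reverse transcription. Anneal DNA probes to chicken 18S, 28S and mitochondrial RNAs, cut with RNase H, clear the probes with DNase I, and purify on beads. Usually, most reads will then be viral. The evidence is narrow, so pilot your own field isolates before deciding the pool size.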